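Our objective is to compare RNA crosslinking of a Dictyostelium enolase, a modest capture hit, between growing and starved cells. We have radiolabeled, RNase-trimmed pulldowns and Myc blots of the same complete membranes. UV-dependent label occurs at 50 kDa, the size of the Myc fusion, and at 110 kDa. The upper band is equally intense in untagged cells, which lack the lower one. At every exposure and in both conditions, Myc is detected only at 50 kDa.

Quantify the 50 kDa band and treat the 110 kDa band as purification background. Label at an unexpected size deserves its own score when it depends on the tag and coincides with a tag-reactive species, because a minor form of a weak hit can carry most of the crosslinked RNA. Here the upper band is just as strong without the fusion and has no Myc counterpart, so that explanation does not apply.

For each biological replicate, we will measure radioactivity at 50 kDa, subtract the corresponding region of the untagged lane and divide by the Myc intensity from an exposure within the linear range. Growing and starved samples will be labeled together and compared on one membrane. We will report the starved-to-growing ratio for each replicate, with the mean and confidence interval calculated on the log scale.

Figures will retain the upper band and identify it as tag-independent. It needs no further characterization. Any difference at 50 kDa will be described as a change in labeled, crosslinked RNA per recovered enolase, since the assay does not measure affinity.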